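Arterial spin labelling is meant to map brain blood flow by magnetically tagging water in blood. Its usual tissue correction treats cerebrospinal fluid as silent. Tagged water does reach that fluid, however, and its signal is booked to nearby grey matter, whose flow comes out too high.

Surgical imaging of a fluorescent tumour marker has a related weakness. Reflected lamp light can tilt the background spectrum upward. A fit permitting only downward slopes becomes less certain, and probably underreports faint marker. Each model excludes something real, which then contaminates what it includes.

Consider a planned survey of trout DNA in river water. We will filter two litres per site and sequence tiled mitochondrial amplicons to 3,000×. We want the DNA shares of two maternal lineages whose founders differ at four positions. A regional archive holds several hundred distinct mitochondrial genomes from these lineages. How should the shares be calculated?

Using the two founders as references would exclude all later variation, just as those models exclude fluid signal and lamp light. If some fish carry a mutation typical of the other lineage, that lineage could be inflated like the grey matter, or reported where it is absent. This is established for viral lineages in wastewater, but needs checking in trout.

One barcode per lineage risks a bias that depth checks and bootstraps cannot detect. Whereas the imaging models each need one term added or freed, this one needs many candidate genomes. Build a mutation-annotated tree from the whole archive, including inferred ancestors. Select and fit haplotypes, as WEPP does for wastewater, and sum by lineage afterwards. Before analysing the river, simulate known mixtures of real genomes and check that this recovers their shares better than founder barcodes do.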